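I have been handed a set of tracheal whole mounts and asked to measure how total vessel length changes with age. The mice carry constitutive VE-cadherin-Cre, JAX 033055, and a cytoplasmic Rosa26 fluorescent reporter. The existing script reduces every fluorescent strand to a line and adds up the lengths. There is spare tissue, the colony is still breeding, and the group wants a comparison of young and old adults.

These images arise from permanent excision, so a cell glows if it or an ancestor ever made enough Cre. In this strain that includes nearly all nodose and lumbar dorsal root neurons, probably because the Cdh5 promoter is briefly active in their embryonic lineage. Sympathetic stellate neurons are spared. Nodose fibers reach the trachea, so my script may be adding axons to vessel length.

My priority is to stain the spare tissue for CD31 and measure only marker-positive tubes.

The pattern rests on limited evidence, so I will also section nodose, dorsal root and stellate ganglia from several untreated adults. After staining for NeuN and CD31, I will score the fraction of fluorescent neurons in each ganglion separately. Vessels will be my positive control, and reporter-negative littermates will show autofluorescence. Jugular ganglia also supply the airway, and their labeling is unestablished, so I will include them.

For later cohorts I will suggest Tie2-Cre (JAX 008863). It labels blood lineages but spares dorsal root neurons, and I would check its vagal ganglia myself.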